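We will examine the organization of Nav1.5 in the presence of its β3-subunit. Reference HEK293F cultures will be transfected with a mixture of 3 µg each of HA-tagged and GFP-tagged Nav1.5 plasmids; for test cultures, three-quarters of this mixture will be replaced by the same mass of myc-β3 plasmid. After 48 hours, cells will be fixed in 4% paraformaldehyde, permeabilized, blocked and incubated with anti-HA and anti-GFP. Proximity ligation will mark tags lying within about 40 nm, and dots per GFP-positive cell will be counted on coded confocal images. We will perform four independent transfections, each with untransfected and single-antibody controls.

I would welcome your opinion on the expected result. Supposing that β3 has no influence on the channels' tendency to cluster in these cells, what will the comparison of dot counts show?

The β3 cultures should show fewer dots per GFP-positive cell, even with no change in the channels' tendency to cluster.

The reason lies in the transfection mixture. Reference cultures receive 3 µg of each channel plasmid, whereas test cultures receive only 0.75 µg of each. Total DNA is matched, but the channel dose falls fourfold. Expression need not follow dose exactly, and β3 might affect channel stability, but neither is likely to cancel so large a reduction. Each dot requires an HA-tagged and a GFP-tagged channel close together, so lower abundance reduces both true complexes and chance neighbours.

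Counting only GFP-positive cells does not correct this, because dim cells still qualify and may contain little HA-tagged channel. Coding, replication and antibody controls also leave the bias intact, so the decrease could be mistaken for β3 dispersing the channels.

Use identical amounts of channel plasmid in both groups, with empty vector or an unrelated membrane protein construct replacing β3 in the reference. Then measure both tags and compare cells with similar expression.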